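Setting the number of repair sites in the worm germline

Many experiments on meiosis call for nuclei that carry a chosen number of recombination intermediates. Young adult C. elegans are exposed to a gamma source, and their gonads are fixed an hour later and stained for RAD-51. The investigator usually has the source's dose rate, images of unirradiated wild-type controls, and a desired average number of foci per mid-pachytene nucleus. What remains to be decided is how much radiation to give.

One hour after irradiation, these nuclei have gained only about 0.7 RAD-51 foci per Gy. Standard yields of 2 to 2.3 double-strand breaks per nucleus per Gy predict three times as many, so doses calculated from them are much too low. The gap is unexplained, and foci should never be reported as breaks.

Work from focus counts instead. Expect roughly 12 at 10 Gy and 25 at 30 Gy, including endogenous foci. Within that range, use:

Dose in Gy ≈ (target foci − 5) / 0.7

Results differ among laboratories, so check the estimate with a pilot. For 25 foci, give 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4. Fix one hour later and score at least six gonads per dose across two biological replicates, using deconvolved stacks and omitting heavily stained apoptotic nuclei. Interpolate your dose and confirm it in an independent batch.

If position matters, prefer 30 Gy or less. At 60 Gy and above, foci lose their normal preference for the outer thirds of chromosomes.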